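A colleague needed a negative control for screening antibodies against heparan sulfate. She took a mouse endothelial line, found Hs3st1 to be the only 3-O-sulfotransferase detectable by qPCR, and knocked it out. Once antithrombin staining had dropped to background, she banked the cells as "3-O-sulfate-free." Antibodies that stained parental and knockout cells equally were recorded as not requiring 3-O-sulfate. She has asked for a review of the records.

The vial label and the antibody assignments both go beyond the evidence. An antibody could bind a 3-O-sulfated motif that antithrombin ignores, and a negative qPCR cannot exclude that motif. Well over half of the modification may survive such a knockout, although the evidence is sparse and may not carry over to this line.

She should relabel the bank "Hs3st1 knockout, antithrombin-negative" and record that those antibodies do not require Hs3st1-dependent sites.

To learn what the control actually lacks, she should protease-digest about four million cells of each genotype, add a carbon-13-labeled recovery standard, and isolate and desalt the heparan sulfate using anion exchange. Labeled standards for several 3-O-sulfated motifs go in before digestion with heparin lyases I and II, and labeled disaccharides go in afterward. Following 2-aminoacridone derivatization, LC-MS/MS must cover tetrasaccharides, since disaccharide analysis misses many of these sites. Each amount equals the native-to-standard area ratio times the standard added.

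After checking recovery and other sulfation, she can use the line as a negative control for the structures shown to disappear. Unmeasured structures remain an open question.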